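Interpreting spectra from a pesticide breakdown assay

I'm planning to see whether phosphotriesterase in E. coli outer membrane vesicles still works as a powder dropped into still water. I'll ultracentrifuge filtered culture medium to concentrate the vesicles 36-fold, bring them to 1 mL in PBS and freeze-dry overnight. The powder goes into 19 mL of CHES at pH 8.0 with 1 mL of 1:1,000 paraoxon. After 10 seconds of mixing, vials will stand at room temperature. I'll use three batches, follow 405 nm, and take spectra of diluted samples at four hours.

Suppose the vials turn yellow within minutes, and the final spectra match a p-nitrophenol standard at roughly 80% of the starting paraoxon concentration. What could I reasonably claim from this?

Yellow product could arise without phosphotriesterase, but the rates are far apart. Spontaneous paraoxon hydrolysis at pH 8 and room temperature takes weeks or longer, and native E. coli vesicles have no comparably efficient activity. Neither plausibly gives colour within minutes and 80% conversion in four hours.

The assay was developed for clear, well-buffered enzyme solutions, so a powder of vesicles could depart from it through scattering or pH drift. Scattering, however, gives a sloping baseline rather than a p-nitrophenol peak, and shrinks on dilution. CHES buffers weakly at pH 8, but assuming a dilution of neat paraoxon, the substrate is only about 0.23 mM. The acid released should shift ordinary CHES concentrations modestly, and any shift would understate the product. Reading samples and standard at the same pH removes that error.

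It is reasonable to claim that the freeze-dried preparation retains phosphotriesterase activity on rehydration and converts roughly 80% of the paraoxon to p-nitrophenol within four hours, in buffer left unstirred after brief mixing. The result does not measure the fraction of activity surviving drying, show that the vesicles stayed intact, or establish performance in unbuffered natural water.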